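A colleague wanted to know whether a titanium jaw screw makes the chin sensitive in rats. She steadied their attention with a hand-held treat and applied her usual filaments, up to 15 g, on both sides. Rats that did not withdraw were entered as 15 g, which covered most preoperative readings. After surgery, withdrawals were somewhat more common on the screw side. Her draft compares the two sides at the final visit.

The draft cannot yet support hypersensitivity, chiefly because most baselines were never measured. Feeding rats often need 16–32 g at the chin, so her entries of 15 g are lower bounds that conceal movement on either side.

Her use of food was sensible. For a repeat, she should train continuous eating in a reared posture for about 12 days, withdrawing the treat whenever a rat snatches, since snatching resembles a response. She should then obtain three baselines with 1.6, 2, 4, 8, 15, 26, 33 and 40 g. From 8 g, she should descend after flinches and ascend otherwise, collecting six responses around threshold. The estimate is 10^(X + 0.20k), using the log10 final force X and Dixon's k.

Each side then needs comparison with its baseline and with shams, under constant fasting and rewards. After nerve injury, the opposite side's threshold can rise enough to imitate tenderness on the operated side. Whether screws do this is unknown, and separate time courses would show it.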